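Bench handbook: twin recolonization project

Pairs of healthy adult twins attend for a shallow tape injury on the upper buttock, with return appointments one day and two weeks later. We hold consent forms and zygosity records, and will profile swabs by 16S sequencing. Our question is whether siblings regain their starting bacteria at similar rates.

1. Stop at about 10 strips for the deep baseline. Swabbing the finished wound instead would probably capture only contaminants, as bacterial DNA falls below detection near 15.
2. Take each baseline depth, including the surface, from its own spot on one buttock, because swabs remove bacteria.
3. Create two 15-strip wounds on the opposite side, so each appointment has an untouched one.
4. Verify these counts before the first pair attends, as evidence from elsewhere is mixed. Use qPCR to find the deepest level that reliably exceeds blanks.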